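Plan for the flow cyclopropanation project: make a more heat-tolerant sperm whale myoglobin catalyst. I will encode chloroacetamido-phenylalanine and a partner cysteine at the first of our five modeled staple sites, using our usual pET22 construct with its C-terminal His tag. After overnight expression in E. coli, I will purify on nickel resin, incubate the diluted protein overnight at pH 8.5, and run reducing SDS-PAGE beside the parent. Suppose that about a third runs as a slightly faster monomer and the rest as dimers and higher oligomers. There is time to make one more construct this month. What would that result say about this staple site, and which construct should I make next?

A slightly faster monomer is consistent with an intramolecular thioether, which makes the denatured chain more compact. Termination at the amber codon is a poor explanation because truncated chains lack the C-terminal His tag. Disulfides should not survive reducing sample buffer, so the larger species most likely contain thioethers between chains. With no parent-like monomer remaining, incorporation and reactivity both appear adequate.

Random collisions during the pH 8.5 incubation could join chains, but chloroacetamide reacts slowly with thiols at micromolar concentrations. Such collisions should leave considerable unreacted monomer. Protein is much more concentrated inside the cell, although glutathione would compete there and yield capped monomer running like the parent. All of this assumes that only the engineered pair matters, and that the His tag and nickel step merely collect what has formed. That is normally safe, and the band pattern gives no warning of an exception. It also cannot show where or when the chains were joined.

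There is an exception, observed experimentally rather than reached by inference. His-tagged, nickel-purified myoglobin containing chloroacetamido-phenylalanine tends to give dimers and oligomers even at good staple sites. Without the tag, the same designs are usually mostly monomer, though some dimer can persist. Attack by tag histidines and crowding on the resin are both conceivable, but the mechanism is unsettled and the evidence is slim. An untagged version in the adjacent lane would reveal it, whereas a new tagged site could simply repeat the ladder.

The site can probably staple, and rejecting it now risks discarding a good position. Make the same staple with the tag omitted from the gene, purify by cation exchange at pH 6.0, and incubate overnight at pH 8.5 before rerunning the gel. Check the fractions for amber-truncated chains, which the tag previously excluded.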